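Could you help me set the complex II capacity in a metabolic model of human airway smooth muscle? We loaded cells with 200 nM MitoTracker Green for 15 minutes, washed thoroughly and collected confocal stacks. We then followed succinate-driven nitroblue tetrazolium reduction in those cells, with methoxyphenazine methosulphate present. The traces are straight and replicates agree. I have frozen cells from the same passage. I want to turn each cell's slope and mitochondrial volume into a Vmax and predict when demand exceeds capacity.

Remeasure before you fit the model. That MitoTracker Green loading can lower maximal succinate dehydrogenase (SDH) activity despite washing and an artificial electron carrier. An inhibited enzyme can still give straight, reproducible traces, so your model would probably run out of capacity too early. No general correction factor is established. Use matrix-targeted GFP, which has no detectable effect on this activity.

1. Thaw sister cultures and reserve some without any label. Give the others CellLight Mitochondria-GFP at the manufacturer's dose in growth medium for 24 hours at 37 °C. Wash all dishes with PBS and withdraw serum for 48 hours.
2. Choose evenly labelled cells that do not overlap, expecting a little over half to express GFP. Collect 0.5 µm confocal slices, deconvolve and threshold. Mitochondrial volume divided by cell volume gives volume density.
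3. At 22 °C, add 80 mM succinate, 1.5 mM nitroblue tetrazolium, 1 mM methoxyphenazine methosulphate, 0.75 mM azide and 5 mM EDTA in 0.1 M phosphate buffer, pH 7.4. Titrate succinate to confirm saturation.
4. Read calibrated optical density (OD) at 570 nm every 15 seconds, leaving out the nucleus. Fit the linear stretch, roughly eight minutes, and subtract the slope without succinate.
5. Calculate the rate as (ΔOD/min)/(26,478 M⁻¹ cm⁻¹ × path length in cm). Use optical slice thickness as the path after checking that OD scales with it. Divide by volume density for capacity per mitochondrial volume.
6. Confirm that imaged GFP cells match the unlabelled ones, with 20–30 cells per group. Include a dye-loaded group to estimate your original bias, since the evidence for these label effects is limited.

Build the model from the new rates and the new volumes together. GFP gives higher volume densities than MitoTracker Red, so do not assume your old dye volumes are interchangeable. Enter the result as capacity under assay conditions at 22 °C, because it does not measure ongoing respiration.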